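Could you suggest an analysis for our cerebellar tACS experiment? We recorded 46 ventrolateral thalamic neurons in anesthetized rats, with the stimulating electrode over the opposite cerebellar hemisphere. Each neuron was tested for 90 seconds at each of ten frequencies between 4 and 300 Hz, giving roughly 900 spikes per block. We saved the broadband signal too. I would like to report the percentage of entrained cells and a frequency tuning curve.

Plan for neurons that fire at two opposite phases. Around 80–125 Hz, where entrainment tends to be strongest, they may be most of your responders. Their peaks cancel in the standard phase-locking value, which would lower your percentage and flatten your curve.

1. Clean the broadband signal with a moving cycle-averaged artifact template. A notch leaves harmonics that can imitate paired peaks.
2. Inspect all 460 phase histograms, since a neuron can change shape between frequencies.
3. Score each block's phases θ twice, as PLV1 = |mean(exp(iθ))| and PLV2 = |mean(exp(2iθ))|, and base responsiveness on whichever is higher. This step matters most, because doubling makes opposite peaks add.
4. Require 4.2/√N for N spikes, or 0.14 for 900. Verify that this is conservative across ten tests using false cycle lengths unrelated to the stimulus or its harmonics, and try other cutoffs.
5. Label significant blocks bimodal when PLV2 beats PLV1. Report that fraction beside both tuning curves.
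6. Plot each peak's unwrapped phase in radians against frequency in hertz. The slope divided by 2π should be roughly 5 ms.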